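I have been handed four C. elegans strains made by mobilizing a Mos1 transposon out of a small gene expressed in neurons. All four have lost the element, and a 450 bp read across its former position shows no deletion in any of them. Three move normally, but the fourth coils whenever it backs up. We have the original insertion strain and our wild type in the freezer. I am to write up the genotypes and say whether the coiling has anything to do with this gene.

My first thought is to blame a background mutation, but I have only seen 450 bases. In flies, a P-element excision line can be clean at the insertion site yet carry an indel of a few bases 1–2 kb away. That evidence is thin, and I don't know whether Mos1 behaves similarly. Both elements leave a broken chromosome for the cell to repair, though, and a few more reads will show what is in this strain.

I'll thaw the insertion strain and our wild type, then prepare DNA from those and from homozygotes of all four excisions. I need overlapping amplicons reaching at least 2 kb each way from the site, extended to take in the entire transcript and promoter. That should come to about 5 kb.

What matters most is sequencing every product, because a band missing three bases looks normal on a gel. I must also read the same stretch in the insertion strain. Against the reference assembly alone, an old strain polymorphism would look like new damage. Any change found only in the coiler stays on my list, even if it is tiny or non-coding, and I'll confirm it from a fresh PCR.

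If coiling is recessive, I'll test complementation with a deficiency spanning the gene, independent alleles and mutations in the neighbors. Failure to complement the deficiency and the alleles would implicate this locus, whereas complementation of the deficiency would point elsewhere. I'll confirm the gene by transgenic rescue and measure its RNA and its neighbors' RNA. Normal levels won't exclude a small lesion, and rescue won't prove that a particular indel is responsible. If the trait maps here but the sequence is unchanged, I'll read farther out for a regulatory mutation.

Today's entry will say that the element is gone, no local deletion was found, the flanks are unread and the cause of coiling is undetermined.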